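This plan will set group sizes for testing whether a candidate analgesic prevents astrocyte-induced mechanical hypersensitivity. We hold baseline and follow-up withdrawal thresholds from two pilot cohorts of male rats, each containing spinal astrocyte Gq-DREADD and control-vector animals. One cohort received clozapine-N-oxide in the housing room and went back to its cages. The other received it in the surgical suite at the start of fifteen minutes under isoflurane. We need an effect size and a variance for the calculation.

Such thresholds arise from synaptic changes set in motion during the first minutes after dosing. Astrocyte activation accompanied by touch and movement appears to strengthen nociceptive transmission, whereas activation in a motionless, anesthetized rat weakens it. The surgical-suite cohort is therefore expected to remain near baseline despite being awake for testing. Pooling equal cohorts could roughly halve the apparent effect and at least quadruple the calculated sample size.

We will estimate D, the mean DREADD change from baseline minus the mean control-vector change, separately for each cohort at 1.5 hours. Only the awake-dosed cohort will supply D and the standard deviation s of individual changes. To detect prevention of a fraction f of the effect, with 80% power and two-sided 5% significance, we will use approximately n = 16s²/(fD)² per group.

The main experiment will use awake injection and at least 15 minutes of recorded free movement. Because cohort and room are confounded with anesthesia, a concurrent group without analgesic must confirm hypersensitivity. We will also check whether the candidate reduces early movement, which might mimic prevention.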